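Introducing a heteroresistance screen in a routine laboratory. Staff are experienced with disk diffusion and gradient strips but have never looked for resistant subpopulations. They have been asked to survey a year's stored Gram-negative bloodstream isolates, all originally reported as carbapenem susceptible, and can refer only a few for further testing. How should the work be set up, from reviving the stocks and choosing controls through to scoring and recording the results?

Use disk diffusion as the first screen, backed by a simple agar check, and pilot 20 isolates to train readers. Revive a generous scrape of frozen stock on drug-free blood agar, confirm identity and test a sweep of colonies with minimal subculture, since heteroresistance is easily lost.

Set up 10 µg meropenem and imipenem disks at 0.5 McFarland, adding ertapenem for Enterobacterales. Include E. coli ATCC 25922, P. aeruginosa ATCC 27853 and a heteroresistant strain from your reference laboratory. Failing that, spike a susceptible culture with a resistant one at 1 in 10,000 for reading practice.

Measure zones at 18 hours and reincubate to 40, using two independent readers. Score zones each time as clear, equivocal or containing distinct inner colonies. In Enterobacterales, especially OXA-48-like producers, colonies around meropenem can appear late, so a clear zone read only overnight is undetermined. Drug breakdown could also allow late growth, so reincubate the controls too and repeat the run if the susceptible E. coli's zone does not stay clear. Identify inner colonies to exclude mixtures, freeze them immediately and compare their gradient strip MICs with the parent's.

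Disks miss rare subpopulations, so for positives and a random tenth of negatives, spread 100 µL of overnight broth and its dilutions on fresh agar containing eight times the parent's MIC, alongside drug-free counts. Frequencies of at least 10^-7 are presumptively positive if survivors have raised MICs.

Record species, patient, passages, media lots, reading times, zones, counts and photographs, counting one isolate per episode. Refer representative positives and a couple of negatives for population analysis, and report screen-positive and confirmed numbers separately.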